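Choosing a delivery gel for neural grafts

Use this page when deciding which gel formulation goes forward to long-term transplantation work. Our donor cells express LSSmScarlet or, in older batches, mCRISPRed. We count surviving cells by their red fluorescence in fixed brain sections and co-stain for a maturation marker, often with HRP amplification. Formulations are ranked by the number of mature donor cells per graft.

A rushed ranking may reward bright reporter expression instead of survival. Blocking peroxidase with just 0.3% H₂O₂ for 15 minutes at room temperature can remove all LSSmScarlet signal and roughly half of mCRISPRed's. Exact losses in sections are uncertain.

1. Drop the peroxide block and use a far-red conjugated secondary. This matters most, because quenched donor cells look absent.
2. If the marker needs tyramide, pilot it unblocked and include a section without HRP conjugate, because endogenous background may be tolerable.
3. Limit development time, because even the buffer's 0.0015–0.003% peroxide has not been shown to be harmless.
4. Where blocking is essential, identify donor cells from registered pre-stain images or with a validated reporter antibody whose epitope survives. Choose a host different from the marker antibody's so the secondaries can distinguish them.
5. Image identical fields at identical settings before and after staining, with a buffer-only control to reveal handling losses. Retention is the ratio of final to initial background-subtracted intensity.
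6. Rank the gels only once dim cells are shown to persist, since they vanish first.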